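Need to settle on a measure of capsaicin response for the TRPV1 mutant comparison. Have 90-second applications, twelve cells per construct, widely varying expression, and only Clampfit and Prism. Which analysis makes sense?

I'd use capsaicin EC50, with each cell normalised to its own maximum, because that largely removes the differences in expression. This needs several concentrations per cell.

1. In Clampfit, I'll subtract the baseline and measure the peak of each application at one voltage, excluding cells with more than about 5 mV of uncompensated series resistance error.
2. I'll divide by that cell's saturating response, usually at 10 µM, checking that each mutant really plateaus. For new recordings, calcium-free solution will limit desensitisation over 90 seconds.
3. In Prism, I'll fit each cell with a variable-slope curve, then compare the twelve logEC50 values per construct by one-way ANOVA with Dunnett's test against wild type. The plot should show every cell, with means and 95% confidence intervals.

If I only have a test dose and a saturating dose, their ratio is a good sensitivity index. With a single concentration, I'll use peak pA/pF, analysed on a log scale, but that can't separate gating from expression. If desensitisation is the real question, the fraction of peak current remaining at 90 seconds is better, provided calcium is matched.

Whichever applies, I'll show maximal current density alongside, since normalising can hide a mutant that barely works.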